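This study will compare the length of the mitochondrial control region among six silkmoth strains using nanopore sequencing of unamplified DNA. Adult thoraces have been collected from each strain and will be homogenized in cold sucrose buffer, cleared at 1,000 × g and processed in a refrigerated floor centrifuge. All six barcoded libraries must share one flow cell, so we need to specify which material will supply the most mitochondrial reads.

Discard an intermediate pellet, and build libraries from what its supernatant yields at 13,000 × g. Whatever the sequencer, clearing moth thorax at 1,000 × g leaves abundant nuclear DNA, so a pellet taken next at 6,000 × g should offer no enrichment.

As the optimum is unverified for silkmoths, we will test intermediate forces of 2,000, 4,000, 6,000 and 8,000 × g (all spins 10 minutes, 4 °C). We will compare mitochondrial-to-nuclear qPCR ratios in both pellets against homogenate, selecting the best final ratio that meets the library's input requirement.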